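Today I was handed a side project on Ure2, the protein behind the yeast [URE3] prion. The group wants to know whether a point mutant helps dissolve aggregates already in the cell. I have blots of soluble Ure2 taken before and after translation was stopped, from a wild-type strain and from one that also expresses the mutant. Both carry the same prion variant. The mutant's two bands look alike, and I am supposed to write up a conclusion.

Before I write "no effect," I need to know what wild type does. Aggregates keep capturing monomer without translation, so unchanged bands could mean that extra release has canceled a fall. I will divide soluble after by soluble before for each replicate and compare the mutant with wild type, rather than with 1. Then I will repeat both strains with 3 mM guanidine hydrochloride to inhibit Hsp104. I need a significantly higher mutant ratio and a decline that returns with guanidine. This reasoning comes from Sup35, so I must establish Ure2's own baseline and Hsp104 dependence.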